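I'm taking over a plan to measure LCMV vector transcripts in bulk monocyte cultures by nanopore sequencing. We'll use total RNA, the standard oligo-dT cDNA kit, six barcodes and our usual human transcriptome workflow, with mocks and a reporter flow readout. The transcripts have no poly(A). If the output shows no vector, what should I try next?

When a target lacks a method's docking site, it's easy to blame that for any failure. Yet primers can take hold elsewhere, and their products vanish if the software has nothing to match them to. My human-only workflow guarantees a zero, which I could mistake for failed priming.

Oligo-dT does capture this RNA in the 10x 5′ kit, marking around a third of monocytes a day after exposure, possibly through internal priming. It reportedly matches virus-specific primers on nanopore too, but that evidence is thin, so I'll check on our own reads.

Before making any new library, I'll add NP, GP, L, Z and transgene coding sequences to the reference, and remap one exposed sample and its mock. Vector reads should appear only in the exposed one. I'll order specific primers only if they remain scarce while the reporter confirms infection.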